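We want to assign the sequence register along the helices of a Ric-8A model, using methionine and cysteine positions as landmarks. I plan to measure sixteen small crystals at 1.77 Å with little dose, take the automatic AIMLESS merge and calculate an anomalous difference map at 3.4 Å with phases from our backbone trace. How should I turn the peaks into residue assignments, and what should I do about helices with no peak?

Your landmarks depend on anomalous differences surviving the merge, so replace the automatic file first. On weak Ric-8A data, AIMLESS with few changes from its defaults leaves no usable signal, and a search finds almost none of the sulfurs. About nine-tenths can be located when phenix.scale_and_merge combines those same observations. An empty map from the automatic file would therefore say little about your register.

Feed all sixteen unmerged sets to that program, including any that look featureless alone, and keep Friedel mates separate. Check the half-set anomalous correlation, then calculate the map from the new differences and your backbone phases. For an independent set of positions, run SHELXC/D to the resolution where d″/σ is about 1.3–1.4, confirm the solution by density modification and bring it onto your model's origin.

Slide the sequence along each helix until its cysteines and methionines match the peaks, preferably with two or more anchors. Even a good merge leaves some sulfurs unfound, so assign helices without peaks from their connections and side-chain density.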